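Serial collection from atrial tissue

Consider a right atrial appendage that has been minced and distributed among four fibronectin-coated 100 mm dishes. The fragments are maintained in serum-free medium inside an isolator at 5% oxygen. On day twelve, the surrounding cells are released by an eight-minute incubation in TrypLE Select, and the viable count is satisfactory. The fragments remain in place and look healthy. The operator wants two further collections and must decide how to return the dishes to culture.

The important detail is that a protease has touched the coating in a culture that contains no serum. Eight minutes is probably enough to remove fibronectin along with the cells. Serum would supply new attachment proteins, but defined medium may not, and matrix deposited by the cells cannot be relied upon. If the dishes are merely washed and fed, emerging cells may clump or withdraw into the fragments, leaving very little to collect.

The surface should therefore be renewed each time. Wash out the remaining enzyme gently, so that the fragments stay put. Add about 5 mL of saline containing 10 µg/mL fibronectin to each dish, hold at 37°C for 30 minutes, and exchange it for complete serum-free medium. Alternatively, include fibronectin at that concentration in the new medium. Collect again near confluence, usually within about a week.

Flattened cells moving outward indicate a sound surface, whereas aggregates beside bare plastic suggest failed adhesion. This practice rests on limited observations, and the need may vary with the setup. Comparing recoated and simply refed dishes will show whether it matters locally.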